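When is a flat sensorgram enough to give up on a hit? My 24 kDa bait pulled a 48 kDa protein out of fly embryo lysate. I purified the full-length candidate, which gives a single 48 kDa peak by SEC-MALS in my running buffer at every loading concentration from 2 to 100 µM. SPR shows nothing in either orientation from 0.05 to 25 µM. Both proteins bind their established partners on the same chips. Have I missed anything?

You can treat this as a negative once the routine checks are done.

Two flat orientations can mislead when the candidate is a noncovalent homo-oligomer. The bait may catch loose subunits in lysate through a surface that becomes buried in the purified assembly. The remedy there is to dissociate the immobilized protein with a brief pH pulse, verify the mass loss and inject bait again. But your 48 kDa chain measures 48 kDa in solution, even when concentrated. You have already tested the monomer, and acid would have no partner subunit to remove.

I would close it out in this order.

1. Calculate the signal you could have seen. For one site, Rmax = immobilized response × analyte mass / ligand mass. For example, 400 RU of candidate could bind up to 200 RU of your bait. Make sure your own figure comfortably exceeds the noise.

2. Inspect the active and reference channels separately, then subtract the reference and buffer blanks. Analyte sticking to the reference can cancel a real response.

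3. Compare the established partners' responses with their theoretical maxima to estimate how much of each surface was active. Check that this activity lasted through the run.

4. Confirm the analyte concentrations, and check that the running buffer includes any metal ion or cofactor you deliberately supplied during the pull-down.

5. If all that holds, drop the candidate from your list of direct partners. Report the constructs, buffer, both orientations and the 25 µM upper limit.

That conclusion applies to these purified proteins under these conditions. The pull-down may still reflect an indirect association, a modification missing from your preparation, or background binding to the resin. Your control pull-downs and the other proteins in the eluate can help distinguish those possibilities, but you can reasonably move on to the next hit.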